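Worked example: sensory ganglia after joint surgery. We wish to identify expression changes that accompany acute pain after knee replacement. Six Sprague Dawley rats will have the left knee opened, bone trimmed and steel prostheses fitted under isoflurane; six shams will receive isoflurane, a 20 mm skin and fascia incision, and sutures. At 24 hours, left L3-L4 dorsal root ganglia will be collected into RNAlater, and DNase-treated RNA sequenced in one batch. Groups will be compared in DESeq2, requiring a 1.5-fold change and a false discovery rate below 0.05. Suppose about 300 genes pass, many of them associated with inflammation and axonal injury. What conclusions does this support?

Your shams will have a ganglion response of their own, since cutting skin and fascia injures sensory endings and causes inflammation. Could that distort the comparison? Both groups receive anaesthesia, incision and sutures, so the shared response should largely cancel, as you intend. Genes already strongly induced by incision may be missed, but that would mainly shorten your list. It would not readily create hundreds of differences with an injury signature.

Cancellation may be imperfect because replacement takes longer under isoflurane. However, that extra exposure would have to leave changes of at least 1.5-fold a day later, concentrated in inflammatory and axonal injury genes. Damage to the richly innervated capsule, periosteum and bone is a much likelier cause.

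You can conclude that knee replacement changes about 300 genes in ipsilateral L3-L4 ganglia at 24 hours beyond the effect of superficial surgery, in a pattern consistent with inflammation and injury to sensory axons. These are candidates accompanying the acute postoperative pain period. They describe the whole deep procedure and the whole ganglion, including glia and immune cells, so they do not establish which cells respond or which genes cause pain. You would need unoperated rats only to measure the total response, including the incision.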